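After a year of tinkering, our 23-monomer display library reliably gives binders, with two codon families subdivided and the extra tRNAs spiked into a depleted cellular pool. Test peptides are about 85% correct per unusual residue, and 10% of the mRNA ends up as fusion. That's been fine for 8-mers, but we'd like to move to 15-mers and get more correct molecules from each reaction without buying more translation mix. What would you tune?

Tune fidelity first, because it compounds. With every position unusual, 85% gives 27% correct 8-mers but only 9% correct 15-mers. Reaching 95% gives 46%, a fivefold gain.

1. Identify the worst monomers by LC-MS of test peptides. Canonical substitutions suggest residual cellular tRNA, so omit unneeded amino acids and synthetases where possible. Swaps within a split family call for rebalancing those tRNAs in twofold steps. If they persist, try depleting that family fully and supplying all its readers as transcripts, since native tRNAs can invade weaker transcripts' codons. Families differ, so recheck each codon, especially those ending in A.
2. For truncations or deletions, improve delivery. Check charging, keep charged tRNAs cold near pH 5 until use, and raise only the weak ones. Stronger EF-Tu-binding T-stems and 10 to 20 µM EF-Tu often help.
3. Titrate magnesium in 1 mM steps, since excess promotes misreading, and wash charged tRNA pellets well to limit carryover. If you can swap ribosomes, hyperaccurate S12 mutants can sharpen an all-transcript split, but only partly restrain native tRNAs.
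4. Then improve fusion, where twofold is plausible. Purify puromycin-linked mRNA, titrate it around 0.5 to 1.5 µM against your ribosomes, and omit the release factor for your stop codon. Compare your current finish with a post-translation incubation in about 0.5 M KCl and 50 mM magnesium.

Score changes on a few representative 15-mers as correct fusions per microlitre of mix, because fusion percentage can rise while the total falls. If fidelity plateaus, bias the library towards five or six unusual residues per 15-mer, which gives about 40% correct even at today's performance.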